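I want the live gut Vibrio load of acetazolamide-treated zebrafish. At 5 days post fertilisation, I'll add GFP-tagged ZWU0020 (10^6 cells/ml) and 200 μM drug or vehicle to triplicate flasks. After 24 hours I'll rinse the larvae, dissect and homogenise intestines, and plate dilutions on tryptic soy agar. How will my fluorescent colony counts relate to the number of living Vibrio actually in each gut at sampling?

Let's follow a living bacterium from the gut to the plate. We count it if it survives dissection, separates from its neighbours and grows into a green colony. This Vibrio grows readily on tryptic soy agar, and fluorescence distinguishes it from other residents. Clumps or lost gut contents would lower our count, but ZWU0020 lives largely as motile individual cells, so intact dissection and thorough homogenisation should keep those losses modest. To fake a severalfold drug effect, recovery would have to differ severalfold between groups, and we have little reason to expect that.

We might also wonder whether acetazolamide acts on Vibrio directly, since bacteria have carbonic anhydrases too. If it changes growth or swimming in the flask or fish, it changes the real gut load, and our plates report that correctly. It would matter for attributing the change to host luminal pH. To distort the count itself, the drug would have to keep suppressing growth on the agar. A larval gut holds only nanolitres, so rinsing and homogenising in hundreds of microlitres dilutes it by roughly ten thousandfold or more, making that implausible.

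So we should expect fluorescent colonies to track the living tagged Vibrio approximately in proportion, with a modest undercount in both groups. We multiply the count by the dilution factor and by homogenate volume over plated volume, then divide by the number of guts if pooled. With prompt plating, that gives us colony-forming units per gut, a sound estimate of live load at sampling.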